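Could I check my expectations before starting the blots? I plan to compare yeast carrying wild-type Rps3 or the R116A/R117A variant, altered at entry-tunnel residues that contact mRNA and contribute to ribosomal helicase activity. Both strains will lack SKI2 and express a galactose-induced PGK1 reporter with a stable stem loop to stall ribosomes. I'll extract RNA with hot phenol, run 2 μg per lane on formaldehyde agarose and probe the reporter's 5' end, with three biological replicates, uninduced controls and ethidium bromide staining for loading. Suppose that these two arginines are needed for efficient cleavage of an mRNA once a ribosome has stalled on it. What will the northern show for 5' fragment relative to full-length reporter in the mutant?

The 5' fragment signal reflects how quickly the fragment is made and how quickly it is removed. Cleavage near the stalled ribosomes leaves a 5' piece with an unprotected 3' end, which the cytoplasmic exosome would normally clear with help from the Ski complex. Deleting SKI2 suppresses that route in both strains, so fragment abundance should be a reasonable guide to cleavage.

One concern is that these arginines also contribute to unwinding, so the mutation could change stalling itself. If a weaker helicase caused more stalls, that might offset less cleavage per stall. However, a stable stem loop is already a strong barrier to wild-type ribosomes, leaving little room for the large increase in stalling needed to cancel a substantial cleavage defect.

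The mutant might also translate the reporter less well, since entry-tunnel contacts matter during initiation. Fewer ribosomes would mean fewer collisions and less cleavage. That would push the ratio in the same direction as your hypothesis, so it leaves the prediction intact, although it would matter if you later argued from the blot alone that the residues act directly in cleavage. Modest differences in galactose induction should largely cancel when you compare fragment with full-length RNA in the same lane.

You should therefore see a lower ratio of 5' fragment to full-length reporter in R116A/R117A than in wild type. Wild type should give a clear shorter band or compact smear, roughly the length from the transcript's 5' end to just upstream of the stem loop. In the mutant, that signal should be fainter, though not necessarily absent, while the full-length band remains and may be somewhat stronger. Both should be essentially absent from uninduced lanes. Quantify the whole fragment region, because cuts within the ribosome queue can give products of several lengths.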